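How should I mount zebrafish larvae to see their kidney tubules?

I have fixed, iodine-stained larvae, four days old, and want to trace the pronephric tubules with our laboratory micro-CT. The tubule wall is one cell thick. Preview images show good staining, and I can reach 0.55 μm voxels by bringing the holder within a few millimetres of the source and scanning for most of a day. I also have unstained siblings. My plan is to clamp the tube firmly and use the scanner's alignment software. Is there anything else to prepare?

Wrap the sample tube in layers of reflective Mylar, with the larva embedded in cocoa butter inside. Spending hours beside the source exposes the fish to radiant heat, which can blur and deform a wall one cell thick. The film reflects that heat while absorbing few X-rays. A firm clamp only steadies the holder, and alignment software cannot restore a tubule that changed shape during acquisition.

1. If tubule dimensions matter, collect confocal images before contrast staining. Preparation can shrink tissue and close lumens, possibly through the stain's high osmolarity, so CT volumes will run low.

2. Place each stained larva in just-melted cocoa butter in a plastic straw about 4 mm wide. Once set, the butter gives gentle support and prevents drying.

3. Wind a few snug layers of Mylar over the larva's position. Fasten them outside the field of view, and confirm that nothing touches the source through a full turn.

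4. Allow the mount to equilibrate, then compare two projections taken at one angle several minutes apart. If the fish is still moving, add layers or back away from the source. Waiting alone will not stop heat arriving during the scan.

5. Image the tubules at 0.5–0.6 μm, stitching overlapping fields to follow their length.

6. Begin segmentation with an intensity threshold. Cocoa butter is crystalline, but it looks smooth and uniform even at this scale. Deal with voids or texture only if you see them, and recheck the background if your imaging is strongly phase-sensitive.

7. Look for sharp, unbroken walls, verify their identity in histological sections, and compare the lumens with your confocal images. A crisp tubule may still be shrunken.

The evidence for Mylar is limited and qualitative, so neither the gain nor the ideal layer count is settled. You can check by scanning a spare larva wrapped and then bare. Keep that order, since heat damage may last.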